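One Cy3 dye, on the end of a guide RNA that Cas13 protein grips, can wipe out RNA imaging in a zebrafish embryo. On the free end, that dye improves the picture. The misplaced dye probably hampers folding or recognition, and it glows regardless, so seeing it proves only delivery.

My other reading concerned little proteins secreted by fungi. Two relatives do the same job, but a tag harmless to one can leave the other useless, though correctly located. Nobody knows why. I can't claim a common mechanism, but in both cases a detectable molecule may no longer work, and success with one arrangement doesn't vouch for the next.

That brings me to next month's work.

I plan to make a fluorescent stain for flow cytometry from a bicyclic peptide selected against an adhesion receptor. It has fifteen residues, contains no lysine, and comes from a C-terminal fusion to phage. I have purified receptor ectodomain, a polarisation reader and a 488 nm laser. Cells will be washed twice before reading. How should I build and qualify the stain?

I would be hanging a sizeable group on a small binder and relying on its function surviving. As with the guide, I have two ends to choose from. The phage construct is my equivalent of the tolerant fungal relative, an encouraging result on a different molecule. If the dye weakens binding, the stain will wash off, and I could wrongly decide that the peptide is poor or the receptor scarce.

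Having supported a phage doesn't qualify the C-terminus for fluorescein. A bicycle labelled there can bind in the micromolar range despite being nanomolar when N-labelled or bare. That rests on little evidence, and doesn't tell me which end mine will prefer.

I'll get both conjugates with short spacers, titrate ectodomain into 1 nM of each, and send unlabelled peptide for surface plasmon resonance. I'll stain with a conjugate within a few-fold of that Kd, and give up on the peptide only if it binds poorly unlabelled.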